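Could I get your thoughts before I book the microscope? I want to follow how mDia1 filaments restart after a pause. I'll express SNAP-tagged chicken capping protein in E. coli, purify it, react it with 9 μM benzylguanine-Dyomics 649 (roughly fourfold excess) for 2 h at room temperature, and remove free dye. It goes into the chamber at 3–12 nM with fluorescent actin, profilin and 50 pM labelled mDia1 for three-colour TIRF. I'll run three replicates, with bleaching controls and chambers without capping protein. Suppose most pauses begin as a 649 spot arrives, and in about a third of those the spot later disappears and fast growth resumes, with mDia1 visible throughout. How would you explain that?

The first thing I'd ask is whether the 649 channel gives a fair account of capping protein, since an unlabelled molecule could stop an end without showing up. A fourfold excess of benzylguanine dye at 9 μM for two hours is normally ample for the SNAP reaction, though, and your supposed result provides its own check. If much of the active protein were dark, many pauses would start without a spot, yet most start with one. A small dark fraction would make you slightly undercount binding, but it wouldn't explain events where you see both arrival and departure.

Then there's the timing. Growth stops as the spot arrives and restarts as it goes, which ties that molecule to the arrest and indicates real departure, since a bleached cap would still block growth. Meanwhile, mDia1 stays visible. At 50 pM, replacement by a fresh formin between frames would be far too rare to account for a third of these pauses, and the return to fast growth shows that the retained formin still works.

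So the two proteins must be able to occupy the end together. Capping protein binds an mDia1-bound barbed end and forms a paused three-part complex. The pauses that don't restart presumably either lose mDia1 and remain capped or outlast your recording. In the third that do restart, capping protein dissociates first, and the original mDia1 resumes rapid elongation.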